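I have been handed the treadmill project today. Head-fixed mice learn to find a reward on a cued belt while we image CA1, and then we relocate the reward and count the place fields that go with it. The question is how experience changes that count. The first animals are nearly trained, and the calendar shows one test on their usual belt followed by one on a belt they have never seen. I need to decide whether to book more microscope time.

Suppose goal coding jumps on the unseen belt. I could not credit novelty, because that belt also comes second, and training will never change that. A second map can be largely tied to reward and stay so. The evidence is sparse and other labs see different things, so I must measure it here.

I will finish the baseline before any swap, test at first exposure, and book another test once lap counts are equal. Recovery would point to novelty and persistence to history. Mice retested on their original belt will cover time and repeated relocations.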